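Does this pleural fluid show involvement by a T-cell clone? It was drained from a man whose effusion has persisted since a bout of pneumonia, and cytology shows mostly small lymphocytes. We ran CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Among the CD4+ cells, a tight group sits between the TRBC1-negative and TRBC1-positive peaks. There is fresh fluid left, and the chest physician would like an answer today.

**Best answer:** You cannot tell yet. An in-between group is a frequent artefact when TRBC1 is used by itself, and people without lymphoma show it too. Tell the physician that clonality is indeterminate, and avoid even "clone of uncertain significance".

Put the remaining cells in a tube containing both TRBC1 and TRBC2. Exclude γδ cells, select the suspect population by its CD markers, and acquire 200 or more gated events. A TRBC2:TRBC1 ratio under 0.18 or over 5.7 demonstrates restriction. If you lack the antibody, consider TCR gene rearrangement testing.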